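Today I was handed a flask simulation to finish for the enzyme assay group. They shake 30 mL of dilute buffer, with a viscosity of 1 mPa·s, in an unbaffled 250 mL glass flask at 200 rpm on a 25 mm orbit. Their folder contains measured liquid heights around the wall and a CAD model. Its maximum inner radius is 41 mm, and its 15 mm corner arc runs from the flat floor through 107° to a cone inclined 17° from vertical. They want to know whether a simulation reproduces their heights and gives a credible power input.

Height curves like these arise because the orbit pushes the liquid outward in a direction that keeps turning. The bulk travels around the glass, tracing a leading edge, a crest and a tail, and leaves a thin film behind.

A model can get that trace badly wrong when its corner arc stops at 90° and meets the cone at a kink. The crest and tail may then sink by a centimetre or more, with a false shoulder at the join. Tangency requires 90° plus the cone angle, and this arc covers 107° for a 17° cone. The wall is already smooth, so I will use the file as supplied.

1. I will mesh it with wall cells of about 140 µm and use a volume-of-fluid solver with k-ω SST, since a laminar model can miss about half the power. Ordinary wetting values for water on glass will do, and the film can stay unresolved.

2. Alongside gravity, I will apply a rotating horizontal acceleration of (2πn)²d₀/2. With n = 3.33 per second and d₀ = 0.025 m, that is about 5.5 m/s². I will run until successive revolutions look alike.

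3. I will plot the height at which liquid fraction crosses 0.5 against angle from the centrifugal force, sampling from about 0.05 to 1 mm off the wall. An almost flat trace means film, in which case I will move inward until the bulk outline settles.

4. I will compare the leading edge, crest and tail with their measurements one at a time. I expect the crest to agree or be up to 3 mm low. The tail deserves the most tolerance because it fades into the film.

5. I will integrate viscous plus turbulent dissipation and compare it with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), where Re = ρnd²/η. Taking density ρ = 1000 kg/m³, diameter d = 0.082 m, fill V = 3 × 10⁻⁵ m³ and viscosity η = 0.001 Pa·s gives Re near 22,000 and P near 14 mW.

Their conditions lie within the validated range for this approach. If heights and power agree, I will report the model as fit for their use.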